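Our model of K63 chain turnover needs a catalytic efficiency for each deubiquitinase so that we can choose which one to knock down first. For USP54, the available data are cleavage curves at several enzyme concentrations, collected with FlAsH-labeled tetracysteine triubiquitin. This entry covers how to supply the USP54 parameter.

A cleavage curve reports the enzyme's activity in the presence of the label, and FlAsH impairs USP54. The existing curves could therefore push it too far down the knockdown list.

1. **Leave those curves out.** No established correction exists, and an enzyme titration does not remove the bias.
2. **Remake the trimer with one cysteine in a C-terminal tail on its proximal ubiquitin.** This provides a single labeling site.
3. **Couple TAMRA–maleimide.** Allow 1.1 equivalents one hour at room temperature in PBS with 1 mM TCEP. Quench with 5 mM DTT, then clear leftover dye by dialysis and size exclusion.
4. **Benchmark against unlabeled chains before adjusting enzyme levels.** Use identical reactions and Coomassie detection. Resolve any slowdown first, or the model will inherit it.
5. **Measure polarization with 50 nM substrate and roughly 0.06–4 µM USP54.** Fit each trace to an exponential for k_obs. Enter the slope of k_obs versus enzyme concentration, using only the linear region, because that slope approximates kcat/KM.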